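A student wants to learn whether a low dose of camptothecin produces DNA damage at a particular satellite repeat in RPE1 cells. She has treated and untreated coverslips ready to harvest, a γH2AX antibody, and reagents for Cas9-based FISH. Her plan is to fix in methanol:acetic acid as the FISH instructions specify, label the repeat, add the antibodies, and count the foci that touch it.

A hasty result would call damaged cells undamaged.

**Why would foci be missed?** Acid extracts histones, so mild γH2AX signals can almost vanish.

**What should she do instead?** She should fix in cold methanol, complete primary and fluorescent secondary staining, and only then apply methanol:acetic acid and perform FISH. Finished staining survives without a crosslinker.

**What should she expect and verify?** Counts should hold, although contrast and measured colocalization can fall. Because success varies among labs, she should compare her counts after FISH with those from methanol-only coverslips.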